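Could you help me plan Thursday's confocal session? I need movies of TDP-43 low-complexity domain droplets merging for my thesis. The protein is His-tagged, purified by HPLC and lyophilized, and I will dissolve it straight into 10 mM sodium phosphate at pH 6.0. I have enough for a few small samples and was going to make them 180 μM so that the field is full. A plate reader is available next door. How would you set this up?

Make your first sample about 40 μM. More protein increases the amount of dense phase at equilibrium, but it does not guarantee droplets that merge. Prepared this way, the domain can stall at around 100 μM and above as submicron particles that only stick together. Your 180 μM sample could even look clearer than a weaker one.

1. Prepare 40 μM and, if the powder allows, bracket it with 20 and 80 μM. The useful range is narrow, so avoid steps larger than twofold.

2. Measure the pH after dissolving and bring every sample to 6.0. More powder carries more leftover purification acid.

3. Start each movie at the same time after adding buffer. Look for droplets a few micrometers wide, and count what fraction of touching pairs become one sphere. Choose on that basis. OD600 mixes size with number, so the highest reading may belong to a sample that never fuses.

4. If a concentrated tube looks clear or contains only specks, add an equal volume of the same buffer and watch for several minutes. Droplets may grow and the tube may turn cloudier. Dilute again if they still only stick.

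5. If your project permits additives, try 20 ng/μL yeast RNA with 100 μM protein. Judge it under the microscope, because fusion can return with little change in turbidity.

6. Follow thioflavin T fluorescence in a parallel well and finish filming before it starts rising. Do not label nonfusing droplets as aggregates without this check and the dilution test, since fusion can fail long before amyloid is detectable.

Treat 40 μM as a starting estimate. It rests on limited, qualitative evidence from one tagged construct, and the cause of the stalling is unsettled. Your bracketing samples will show whether it suits your protein. Repeat them whenever you change the salt, pH, tag or preparation.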